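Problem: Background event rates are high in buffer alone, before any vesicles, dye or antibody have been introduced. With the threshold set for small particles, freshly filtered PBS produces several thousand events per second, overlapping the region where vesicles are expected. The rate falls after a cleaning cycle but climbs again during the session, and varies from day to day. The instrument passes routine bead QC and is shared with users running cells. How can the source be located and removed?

The likeliest source is debris from cell samples shedding from the sample line and flow cell, since cleaning helps temporarily. Contaminated sheath and microbubbles come next. Routine QC beads are too bright to reveal any of these.

To separate them, keep the settings fixed and record 0.1 µm filtered PBS for a minute each at low, medium and high sample flow. A rate that rises with flow implicates the sample path or the PBS, so compare another tube of bottled particle-free water, as filters and tubes can shed. A constant rate points to sheath or instrument noise. Bursts on a time plot suggest bubbles or dislodged debris.

For the sample path, run approved detergent, water, 10% bleach if permitted, and water again, for about 10 minutes each. Soak the flow cell overnight as the manufacturer directs, and replace the sample tubing if the rate rebounds. For sheath, clean the tank, refill with 0.1 µm filtered fluid and replace the inline filter. For bubbles, vent that filter, prime, and let the sheath reach room temperature.

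If a steady background remains, request a flow cell and alignment check, and meanwhile raise the threshold slightly or trigger on fluorescence, accepting some loss of small or dim vesicles. Book vesicle work before cell users, and log a buffer count every few samples, aiming for under 10% of the sample rate.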